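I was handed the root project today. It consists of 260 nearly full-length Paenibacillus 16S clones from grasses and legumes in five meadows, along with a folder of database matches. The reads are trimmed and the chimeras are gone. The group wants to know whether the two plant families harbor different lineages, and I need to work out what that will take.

My instinct is to make one big tree, but these bacteria have multiple 16S copies, and each clone captured just one. If the copies diverge, I could mistake gene variants for plant specialists, even with excellent bootstraps.

I don't know how much that matters here, so I'll first add every copy from complete genomes to an unfiltered tree. If each genome's copies stay together, I can skip filtering. Otherwise, I need stretches that differ within a strain in the same way across several strains. I'll use them to type both our clones and the database matches, parking anything ambiguous. I'll keep the type with the most references, count what each plant family loses, and give any other abundant type its own analysis.

That still won't guarantee a stable tree. After realigning with outgroups, I'll run maximum likelihood and parsimony with 1,000 bootstraps each, plus a Bayesian analysis checked for convergence. I'll interpret only their strict consensus, favoring clades found in several plants and meadows. Separating the partners of closely related grasses may take genomes.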